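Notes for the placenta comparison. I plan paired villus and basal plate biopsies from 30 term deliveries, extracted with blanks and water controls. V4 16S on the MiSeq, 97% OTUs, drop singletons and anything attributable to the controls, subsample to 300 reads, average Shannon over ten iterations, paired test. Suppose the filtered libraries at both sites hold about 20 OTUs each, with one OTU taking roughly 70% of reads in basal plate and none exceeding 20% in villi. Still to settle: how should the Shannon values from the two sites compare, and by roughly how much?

Shannon diversity reflects evenness as well as richness. With one OTU at 70% and nineteen sharing the remainder, basal plate can reach at most about 1.5 in natural-log units. Villi, with no OTU above 20%, must lie between about 1.6 and 3.0.

Subsampling to 300 reads biases both values downward, and equal depth does not guarantee cancellation, because the uneven community loses more rare OTUs. However, the expected bias is approximately (20 − 1)/(2 × 300), or 0.03, and only slightly more with very rare OTUs. Any difference in bias is therefore tiny beside the gap.

The tissues may also differ in bacterial load, maternal blood and exposure during delivery, so contamination need not affect them equally, and blanks cannot capture organisms acquired in the birth canal. This matters for claiming a resident microbiota in such low-biomass tissue, but it cannot alter the calculation for the stated, already filtered compositions.

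Villi should therefore have the higher Shannon diversity, roughly 2.5 to 2.8 against 1.2 to 1.5 for basal plate. The expected difference is roughly 1.3 natural-log units, or 1.9 bits, and the paired test should detect it readily if the pattern is consistent across deliveries.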